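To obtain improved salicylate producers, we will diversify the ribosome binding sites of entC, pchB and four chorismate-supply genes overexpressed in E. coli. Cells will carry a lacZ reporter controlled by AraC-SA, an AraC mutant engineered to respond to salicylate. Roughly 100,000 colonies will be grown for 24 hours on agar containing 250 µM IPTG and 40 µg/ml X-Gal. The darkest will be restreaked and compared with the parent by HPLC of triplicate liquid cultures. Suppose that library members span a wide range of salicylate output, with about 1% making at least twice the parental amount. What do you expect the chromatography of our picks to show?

The obvious expectation is that the darkest colonies will be enriched for better producers. Salicylate activates AraC-SA, which drives lacZ and turns the colony blue. With about 1% of 100,000 colonies making at least twice the parental amount, there are roughly 1,000 such colonies to find.

Changing the balance of entC and pchB could make some cells accumulate chorismate or isochorismate, so it is reasonable to ask whether those could trigger the sensor. To spoil the screen, they would have to activate it well enough to rival salicylate in the best producers. That is unlikely. Salicylate is a small, flat aromatic acid, whereas both precursors are larger, nonaromatic dicarboxylates with an enolpyruvyl side chain, and should fit poorly in a pocket selected for salicylate. They are also consumed by PchB and native pathways, while salicylate builds up as an end product. Moreover, a greater precursor supply will usually mean more salicylate in cells expressing both enzymes. An occasional misleading colony would simply be rejected at the HPLC step, which measures salicylate directly.

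The straightforward expectation holds. Chromatography should show larger salicylate peaks than the parent for many, probably most, of the picks, with the best likely to reach twice the parental titre or more. Colour is only semiquantitative and growth on agar differs from growth in liquid, so expect some spread and choose the winners by their triplicate HPLC titres.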